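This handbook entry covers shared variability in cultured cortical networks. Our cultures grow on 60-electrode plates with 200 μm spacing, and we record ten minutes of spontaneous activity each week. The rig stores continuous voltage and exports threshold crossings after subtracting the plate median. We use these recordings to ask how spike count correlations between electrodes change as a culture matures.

Correlations taken straight from the export may overstate coupling. Background left after median subtraction can trigger electrodes together while waveforms look normal.

1. Measure pairwise coincidences within ±0.5 ms. Chance is roughly the partner's rate times 1 ms. Use local rates, because bursts also raise coincidences.
2. High-pass at 300 Hz, omit dead electrodes and subtract the median, leaving X without slow or plate-wide signals.
3. Decompose the covariance as EΛEᵀ and calculate W = E(Λ + εI)^(−1/2)Eᵀ. This whitens across channels, while a small ε keeps it stable.
4. Refit W on X, excluding events beyond 3σ in WX, and apply it to all samples. This is the essential step, because it decorrelates the background before detection.
5. Detect troughs starting at −6σ of the whitened background and inspect them. Discard deflections beyond 20σ as artifacts, and keep the deeper of troughs within 0.2 ms to avoid duplicates.
6. Compare coincidences and correlations against distance with and without whitening, matching rates because missed spikes lower correlations. The evidence is slight and comes from cortical implants, and whitening could distort real submillisecond synchrony.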